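A yeast geneticist would assume that cells adding little volume before committing to division have lost a brake on that decision. But volume gained depends on growth rate too, so slow growers look hasty while waiting just as long.

Likewise, brain waves that look faster on a coarse electrode grid may just be more intricate, probably because averaging cancels local timing differences. In both readings, I see a side characteristic masquerading as the thing measured.

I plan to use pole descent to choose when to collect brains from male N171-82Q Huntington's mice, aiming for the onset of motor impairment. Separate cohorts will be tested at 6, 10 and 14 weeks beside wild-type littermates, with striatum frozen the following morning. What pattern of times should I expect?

Descent time is my volume gain or wave speed. My side characteristic might be poor braking or urgency to get down, though neither has been tested. If these shorten descents, waiting for slowness would date onset too late, and I would freeze the wrong tissue.

The analogies cannot give me the age pattern, which is particular to this model. Young N171-82Q mice can descend faster despite rotarod deficits, so I tentatively expect shorter times at 6 and 10 weeks and longer ones at 14. Since pole results differ among labs, I will pilot ours with two-sided tests. I will count slides and falls on video, add rotarod, and choose the collection age from those measures alongside time.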